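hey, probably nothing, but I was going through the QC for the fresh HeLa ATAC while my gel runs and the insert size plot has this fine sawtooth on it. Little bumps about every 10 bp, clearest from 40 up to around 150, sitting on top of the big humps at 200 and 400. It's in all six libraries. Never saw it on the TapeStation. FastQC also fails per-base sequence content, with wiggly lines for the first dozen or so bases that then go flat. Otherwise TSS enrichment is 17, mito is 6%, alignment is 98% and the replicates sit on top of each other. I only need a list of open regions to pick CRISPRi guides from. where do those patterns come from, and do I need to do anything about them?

Both patterns are normal, and you don't need to do anything. Those are good libraries.

The sawtooth reflects the helical twist of DNA, about 10.5 bp per turn. Where DNA lies against a nucleosome or other protein, Tn5 reaches the exposed face most easily, so fragment lengths come in steps of one turn. The TapeStation just can't resolve them.

The wiggly first bases are Tn5's sequence preference at the insertion site. FastQC expects random starts, so it fails nearly every ATAC library. They're real genomic bases, so leave them untrimmed.

Go ahead and call peaks, keeping those shared across replicates and outside the ENCODE blacklist. For enhancers, pick guides near the summit. For promoters, aim from 50 bp upstream to 300 bp downstream of the TSS, favouring the first 100 bp downstream.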